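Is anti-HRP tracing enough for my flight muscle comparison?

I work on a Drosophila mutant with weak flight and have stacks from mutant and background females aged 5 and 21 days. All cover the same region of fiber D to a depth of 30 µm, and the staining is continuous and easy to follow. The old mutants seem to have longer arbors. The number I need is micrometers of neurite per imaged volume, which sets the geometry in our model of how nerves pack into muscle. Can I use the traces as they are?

Most people would trace the HRP channel, add up the branches and divide by the volume, and that is correct here.

Trouble arises when length is read as a sign of synaptic health. In aging poor fliers, arbors often stay level or lengthen while their boutons lose Synapsin and dPak. For a maintenance question, you would identify boutons by HRP and score the fraction retaining each marker. Your model needs only the amount of neurite present, however. A branch occupies space whether or not its synapses are intact, so a membrane label measures just what you want and extra stains are unnecessary.

Trace each stack in three dimensions with calibrated voxel sizes, and divide total length in µm by sampled volume in µm³. Average any repeated stacks within a fly. Then compare groups with a two-sided analysis that includes genotype, age and their interaction. Your fixed region and depth already make the samples comparable. If the increase holds up, enter it in the model as greater neurite length per volume in that region.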